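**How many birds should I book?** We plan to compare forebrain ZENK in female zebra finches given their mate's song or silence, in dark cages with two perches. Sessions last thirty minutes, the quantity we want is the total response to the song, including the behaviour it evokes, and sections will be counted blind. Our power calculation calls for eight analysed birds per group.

**Best answer.** This resembles designs in which a treatment brings along a second influence on the readout. That misleads when the combined effect is credited to just one source. In auditory mapping, playback can make half or more of the birds hop even in the dark, and the resulting ZENK around the song nuclei gets mistaken for hearing. Such studies must select still birds and may need twice as many listeners.

But you are estimating the total response, with evoked behaviour included. If a female hops on hearing her mate, the expression that follows is part of your answer. Removing her would tilt the sample towards less responsive birds.

Book eight per group, plus your normal allowance for damaged tissue. Keep movers in the analysis, and report the difference as the overall response to mate's song.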